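When the implantation signal LIF fails on the usual day in mice with deficient uterine glands and weak progesterone responses, it is tempting to declare them beyond rescue. In fact the uterus can become receptive about a day late, and the same signal then works.

Blood-brain barrier layers grown from mouse stem cells look leaky at two days, when many human versions are at their tightest. For unknown reasons, they need about a week. In each case, a borrowed calendar hides a real ability.

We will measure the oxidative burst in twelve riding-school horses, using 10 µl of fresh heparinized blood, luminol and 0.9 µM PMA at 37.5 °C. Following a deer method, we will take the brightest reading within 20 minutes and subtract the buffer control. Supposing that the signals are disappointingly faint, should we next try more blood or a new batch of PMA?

Both options leave untouched a timetable made for another animal. A response that has barely begun cannot be told from one that will never amount to much. The deer method is our normal injection day or human culture schedule, so capable horse neutrophils would look weak and good reagents might be discarded. Unlike the LIF dose, however, the stimulus should not be postponed. Only the observation needs to change.

Horse blood in this mixture is brightest at around 50–60 minutes, long after the 10–15 reported for deer, and nobody knows why.

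1. Keep the recipe, and start within 30 minutes of sampling.
2. Record at 5-minute intervals for 90 minutes or more, continuing until the curves turn down.
3. Investigate reagents if stimulated tubes still resemble the controls.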